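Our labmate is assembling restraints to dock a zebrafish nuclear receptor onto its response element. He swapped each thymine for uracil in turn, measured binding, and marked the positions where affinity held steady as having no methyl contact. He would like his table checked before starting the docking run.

Those entries should read "unresolved," or docking may exclude real contacts. A complex missing a methyl can apparently rearrange and retain its affinity, although nobody knows how commonly.

At each such position, he should compare C:G with 5-methyl-C:G in replicate titrations, then footprint the thymine, uracil and methylcytosine DNAs with DNase I, unbound and saturated. Methylation that restores binding with normal cleavage supports recognition. Uracil cleavage that differs only when bound signals another complex. He should call contact unlikely only where neither methyl comparison shows an effect, binding remains specific and footprints match.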